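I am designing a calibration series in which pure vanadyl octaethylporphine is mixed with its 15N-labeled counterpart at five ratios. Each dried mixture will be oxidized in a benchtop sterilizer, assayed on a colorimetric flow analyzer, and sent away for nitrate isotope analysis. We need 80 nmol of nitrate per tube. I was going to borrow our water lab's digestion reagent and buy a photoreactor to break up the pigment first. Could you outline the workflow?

Hold off on the purchase and read the label on that reagent. Water-analysis recipes can be only modestly alkaline, and 0.05 M persulfate uses up roughly 0.1 M hydroxide during heating. Poor conversion would look like a stubborn pigment when the probable fault is a shortage of base. In a strongly alkaline mixture, this porphyrin oxidizes almost quantitatively without irradiation, whatever label it carries or detector follows.

1. Make your own reagent with 0.05 M recrystallized K2S2O8 in 0.5 M NaOH.
2. Plan on full recovery, drying 20 nmol of total porphyrin in each combusted tube.
3. Add 1 mL, seal, and begin with a 55-minute cycle at 120°C, including solvent blanks.
4. Dilute and neutralize a portion to suit the analyzer, and use matrix-matched calibrants.
5. Confirm that nitrate minus the blank approaches 80 nmol per tube.

The shortcut has had little independent testing, so also check your unlabeled stock against its elemental analyzer δ15N, aiming for agreement within 0.4‰. If both checks pass, this series needs no photoreactor.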